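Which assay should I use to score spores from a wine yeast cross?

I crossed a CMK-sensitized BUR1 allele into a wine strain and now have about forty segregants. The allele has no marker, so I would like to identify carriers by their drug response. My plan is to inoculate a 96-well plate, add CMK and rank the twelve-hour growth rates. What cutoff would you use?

**Best answer:** Ranking liquid growth rates is the usual choice, but carriers can start recovering about one cell cycle after dosing, so any cutoff could miss them. Spot dilute cells on 10 µM CMK agar and on 0.1% DMSO agar instead. Inhibition there can last for days, so carriers should grow well only on DMSO. If you need liquid, check substrate phosphorylation at 15 minutes, or try redosing every 20–30 minutes with a confirming blot. Not every lab sees this pattern, so first try both parents in both formats.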